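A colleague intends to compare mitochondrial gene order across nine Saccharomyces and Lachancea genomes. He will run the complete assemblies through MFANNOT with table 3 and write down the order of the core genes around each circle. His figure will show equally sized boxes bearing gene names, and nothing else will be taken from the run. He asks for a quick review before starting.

Running MFANNOT with table 3 is the customary approach for these yeasts, and its weakness is that it can select AUA starts and misplace 5′ ends. That matters when the product is a set of exact coordinates, protein sequences or upstream regions. For such work, one would compare starts from tables 3 and 4 with curated homologs. If table 4 restored the conserved AUGs, one would first try its coordinates, with translation done separately under each species' code.

This plan, however, takes only the order of the core genes. A gene whose start is drawn too early or too late still has the same name and lies between the same neighbours. Since the boxes are all one size, even its apparent length never enters the figure. A second annotation and a separate translation would refine details that he is not going to use.

The plan is sound for its purpose. He should run table 3 as proposed and draw the gene orders from that output.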